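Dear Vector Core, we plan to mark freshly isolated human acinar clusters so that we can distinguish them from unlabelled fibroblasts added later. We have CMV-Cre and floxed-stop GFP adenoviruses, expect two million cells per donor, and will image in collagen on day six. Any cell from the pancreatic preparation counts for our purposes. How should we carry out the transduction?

Dear colleagues,

Delivery takes hours, and your starting material won't stay the same meanwhile. Whenever a slow step relies on a property that is slipping away, it captures less than was there at the outset. With Amylase-Cre this matters, because warm acinar cells become duct-like and shut down the promoter. For that vector we recommend a night at 4°C, which holds their identity during delivery, followed by washing and rewarming.

That loss requires a promoter tied to the acinar state, however, and yours is CMV. It drives Cre in acinar and duct-like cells alike, so the transition closes no window for labelling.

An ordinary warm transduction will do. Incubate the clusters with both viruses overnight at 37°C, wash away unbound virus, and return them to serum-containing medium before adding your fibroblasts.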